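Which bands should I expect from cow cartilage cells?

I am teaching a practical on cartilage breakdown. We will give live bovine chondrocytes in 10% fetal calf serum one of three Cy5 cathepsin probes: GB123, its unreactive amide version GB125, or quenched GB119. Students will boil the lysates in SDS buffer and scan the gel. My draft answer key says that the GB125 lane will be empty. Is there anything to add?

Best answer: Change that line. Non-quenched Cy5 probes can label serum albumin without a warhead, and the signal survives SDS-PAGE. Expect a strong band near 66 kDa with both GB123 and GB125, and a weak one with GB119. It does not mean that students mixed up tubes. Add samples pretreated with the inhibitor JPM-OEt, and count only bands, around 24–35 kDa, that the inhibitor suppresses and GB125 leaves unlabeled. The evidence is limited and the band depends on albumin carryover, so run GB125 on your chondrocytes before class.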